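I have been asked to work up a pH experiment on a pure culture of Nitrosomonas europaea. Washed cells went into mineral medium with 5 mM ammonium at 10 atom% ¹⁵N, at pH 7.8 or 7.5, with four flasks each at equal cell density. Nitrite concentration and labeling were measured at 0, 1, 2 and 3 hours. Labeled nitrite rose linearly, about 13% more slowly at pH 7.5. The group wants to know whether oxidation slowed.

Before dividing by the starting ¹⁵N fraction, I should ask whether it could have changed. In natural water with little ammonium, organic matter breakdown can supply enough unlabeled ammonium to lower that fraction substantially. If this happens faster in one treatment, it can imitate a 13% inhibition.

These flasks, though, hold a pure culture in 5 mM ammonium. Diluting the label by even one part in a hundred would take about 50 µM of new ammonium, and washed cells in mineral medium will release nothing like that in three hours. The fraction is effectively constant at both pH values, so the usual calculation is right and no extra incubations are needed.

For each flask, I will multiply nitrite concentration by its ¹⁵N fraction, regress that against time, and divide the slope by 0.10. Then I will compare the two sets of four rates and put a confidence interval on the difference. If it excludes zero, I will report that this culture oxidized ammonia about 13% more slowly at pH 7.5.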